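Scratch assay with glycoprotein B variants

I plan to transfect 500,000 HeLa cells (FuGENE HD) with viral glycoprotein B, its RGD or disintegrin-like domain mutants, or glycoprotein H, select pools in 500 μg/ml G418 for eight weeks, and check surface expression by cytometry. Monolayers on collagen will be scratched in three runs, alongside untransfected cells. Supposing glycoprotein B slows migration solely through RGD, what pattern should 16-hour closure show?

If RGD is the only route by which glycoprotein B slows migration, I expect the effect to follow that motif. The disintegrin-like domain mutant retains it, whereas the RGD mutant loses it.

I wonder first whether collagen could hide the effect, since cells grip native collagen mainly through integrins that don't recognise RGD. But the motif here sits on the cell surface, where it can engage RGD-binding integrins on neighbouring cells. A confluent monolayer supplies plenty of those contacts, so I don't expect the coating to erase the difference.

Could eight weeks in G418 leave resistant pools with little glycoprotein? A poorly displayed mutant would mimic a loss of function, but that would take a substantial expression difference, which the planned cytometry would reveal. The glycoprotein H pool also shows me whether selection or carrying a viral glycoprotein slows cells generally. I also consider proliferation, but 16 hours is less than a typical HeLa doubling, so modest growth differences are unlikely to rearrange the pattern.

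With comparable surface expression, I therefore expect two groups at 16 hours. Wild-type glycoprotein B and the disintegrin-like domain mutant should leave similarly wide gaps. The RGD mutant should close substantially further, about as far as the glycoprotein H and untransfected cells.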